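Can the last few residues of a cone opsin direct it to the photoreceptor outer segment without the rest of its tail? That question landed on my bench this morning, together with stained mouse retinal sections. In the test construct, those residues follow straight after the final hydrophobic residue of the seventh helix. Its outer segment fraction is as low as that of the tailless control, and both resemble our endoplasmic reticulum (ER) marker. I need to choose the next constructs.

Most people would add back helix 8 first. But that also returns any basic residue bordering the membrane, so a rescue could credit the whole domain for one residue's work. That residue may anchor the seventh helix, and ER exit can need it as well as the motif. I'll find the first native lysine or arginine we deleted and restore it alone in both existing constructs. If only the motif-bearing version escapes, the junction was probably hiding the motif's activity. This rests on rhodopsin alone, so I'll test all four side by side.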